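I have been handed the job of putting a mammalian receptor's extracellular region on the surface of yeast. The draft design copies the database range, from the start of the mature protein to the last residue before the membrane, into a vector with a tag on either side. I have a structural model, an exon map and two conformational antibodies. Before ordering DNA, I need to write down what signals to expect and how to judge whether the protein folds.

That database range describes topology, so it may overrun the fold. A short hydrophobic tail, like a retained signal peptide, can dim both tags and nearly erase antibody binding, which I could mistake for an unstable domain. If my model shows one, I will build versions with and without it, preserving structural cysteines and epitopes. Across three inductions, I will divide each tag and antibody geometric mean by the trimmed version's. Ratios well below one implicate the tail. The evidence comes from one protein, so I must measure this before judging the fold.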